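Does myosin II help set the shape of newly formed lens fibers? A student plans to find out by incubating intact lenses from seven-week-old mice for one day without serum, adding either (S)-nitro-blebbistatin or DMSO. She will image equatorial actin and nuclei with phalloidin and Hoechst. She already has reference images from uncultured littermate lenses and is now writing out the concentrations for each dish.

Basal protrusions arise through Rac activity, which FGF restrains. Thus, with no FGF2, protrusions multiply, while at 5–25 ng/mL they dwindle and tips crowd together. Near-normal controls need only slight restraint, so give every dish 1 ng/mL. The explant dose of 100 ng/mL serves a different purpose, differentiation.

Treated lenses additionally show inhibition plus any drug injury. Because fibers become abnormal at the customary 50 µM, begin with 40 µM.

The evidence for these amounts is limited, so check the DMSO group against the uncultured references before attributing differences to myosin.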